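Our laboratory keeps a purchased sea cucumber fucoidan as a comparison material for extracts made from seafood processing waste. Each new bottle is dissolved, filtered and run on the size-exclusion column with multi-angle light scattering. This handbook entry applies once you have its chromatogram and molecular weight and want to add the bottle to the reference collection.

The usual practice is to accept a bottle whose size looks reasonable, but powder containing no detectable fucoidan can pass that test and show carbohydrate infrared bands too.

1. Examine each lot's untreated powder at 1210–1260 cm⁻¹, because sulfate absorbs there.
2. Hydrolyze a portion and quantify its sugars chromatographically, because fucose should be a major component.
3. Measure sulfur by combustion, because the spectrum needs independent support.
4. Register the bottle only if all three agree. Replace it if fucose or sulfate is missing, because purification cannot recover an absent polymer.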